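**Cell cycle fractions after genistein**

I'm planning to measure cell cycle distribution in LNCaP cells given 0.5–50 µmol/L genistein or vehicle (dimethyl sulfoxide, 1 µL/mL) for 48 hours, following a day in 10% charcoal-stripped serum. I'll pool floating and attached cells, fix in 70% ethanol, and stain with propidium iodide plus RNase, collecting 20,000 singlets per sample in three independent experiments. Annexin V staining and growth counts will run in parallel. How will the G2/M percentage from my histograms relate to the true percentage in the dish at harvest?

Let's follow the cells from dish to histogram and see where the proportions could change. First comes selective loss. LNCaP attach weakly, and mitotic cells detach especially easily, but we are pooling floaters with attached cells. If the true G2/M fraction were 30%, we would need to lose about a fifth of those cells, and none of the others, to read 25%. With rinses saved and ordinary pelleting, that much bias is unlikely. Extensive apoptosis could move cells out of their original peaks, but the annexin V and growth counts would warn us.

Next, two G1 cells stuck together carry the DNA of one G2 cell, and LNCaP do clump. Ungated doublets at a rough 5% could add several points, but we are collecting singlets, so the remainder should contribute around a point or less. We just need the pulse-width or area-versus-height gate to retain any enlarged, arrested cells.

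Could the dye run short when DNA per cell rises? A million of these near-tetraploid cells hold roughly 10–25 µg of DNA, offering around 4–10 nmol of binding sites. A typical millilitre of 50 µg/mL propidium iodide supplies about 75 nmol, a comfortable excess. RNase removes the competing RNA signal, so larger cells should still fall at about twice the G1 fluorescence.

We should therefore expect the histogram's G2/M percentage to match the true percentage among intact cells at harvest closely, roughly within a few points, in both vehicle and genistein samples. Counting 20,000 events contributes only about 0.3 points of error, so fitting the boundary with late S phase will matter more. We should locate G1 using the vehicle sample, exclude sub-G1 debris from the denominator, and report G2 and M together, since DNA content does not separate them.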